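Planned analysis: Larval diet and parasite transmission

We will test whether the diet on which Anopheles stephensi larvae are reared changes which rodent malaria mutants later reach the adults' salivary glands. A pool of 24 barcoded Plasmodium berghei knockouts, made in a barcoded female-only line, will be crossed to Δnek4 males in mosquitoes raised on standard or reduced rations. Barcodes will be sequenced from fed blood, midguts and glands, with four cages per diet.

Reads originate from two barcodes per mutant, so the shared background should contribute half. A background mutation that acts after fertilization can upset this and confound a direct diet comparison. In such crosses, Δmap2 stays at 50% in blood but becomes lower and highly variable in oocysts and gland sporozoites.

We will therefore use Δhap2. Because the evidence is scant and from another mosquito species, we will pilot both diets, calculating background / (background + target) reads per cage at every stage. Any clear decline, or scatter well beyond that in blood, will prompt a change of line before diets are compared.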